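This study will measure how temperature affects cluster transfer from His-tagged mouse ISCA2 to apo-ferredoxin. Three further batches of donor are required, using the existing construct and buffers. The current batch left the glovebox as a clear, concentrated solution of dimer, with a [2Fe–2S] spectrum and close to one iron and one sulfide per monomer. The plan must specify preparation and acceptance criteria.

All batches will be purified in the glovebox as usual. Purification in air merits testing when a carrier is untried or is lost anaerobically, as can happen through precipitation of tagged mouse ISCA1. Our ISCA2 is already soluble and loaded under the intended conditions, so air would offer no rescue and could alter the cluster. Since experience with these carriers differs among laboratories, we will check each batch for solubility, a matching spectrum, and comparable iron and sulfide content. Accepted batches will be assayed anaerobically at each temperature.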